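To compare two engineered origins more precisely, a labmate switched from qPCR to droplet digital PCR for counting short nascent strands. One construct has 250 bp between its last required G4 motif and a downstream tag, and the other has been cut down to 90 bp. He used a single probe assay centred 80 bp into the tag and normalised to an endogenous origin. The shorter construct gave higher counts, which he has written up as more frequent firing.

The deletion moved his assay from 330 to 170 bp downstream of the motif. Droplets count accurately, but only strands covering that spot, and coverage varies across the peak even for long strands. Position alone might produce roughly a twofold difference. He should keep his assay for the longer construct and centre another 330 − 90 = 240 bp into the tag for the shorter, within 20 bp, checking both on each line's genomic DNA. Since the effect's size is uncertain, he should run both assays on both constructs and compare counts at equal distances before claiming more frequent firing.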